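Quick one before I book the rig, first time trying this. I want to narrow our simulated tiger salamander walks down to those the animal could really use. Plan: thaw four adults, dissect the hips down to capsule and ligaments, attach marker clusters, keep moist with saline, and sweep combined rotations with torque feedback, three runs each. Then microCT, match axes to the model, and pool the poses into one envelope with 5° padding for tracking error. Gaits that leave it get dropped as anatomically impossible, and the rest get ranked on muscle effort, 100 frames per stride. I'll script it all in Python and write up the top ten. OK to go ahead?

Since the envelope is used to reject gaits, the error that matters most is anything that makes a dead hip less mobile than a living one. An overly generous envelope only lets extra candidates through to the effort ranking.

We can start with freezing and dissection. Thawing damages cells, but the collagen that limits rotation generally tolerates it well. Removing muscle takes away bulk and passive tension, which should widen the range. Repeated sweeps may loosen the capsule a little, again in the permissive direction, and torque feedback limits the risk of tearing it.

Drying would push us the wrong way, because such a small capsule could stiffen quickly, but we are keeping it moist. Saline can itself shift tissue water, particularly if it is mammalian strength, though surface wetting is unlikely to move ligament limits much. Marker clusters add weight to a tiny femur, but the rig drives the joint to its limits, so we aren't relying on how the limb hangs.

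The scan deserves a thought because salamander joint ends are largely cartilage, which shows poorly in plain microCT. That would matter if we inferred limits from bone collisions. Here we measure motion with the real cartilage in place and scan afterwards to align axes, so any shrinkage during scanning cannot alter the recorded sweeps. The preparation seems sound, then, but does the last pose we sample mark the last pose possible? A soft capsule resists gradually, so our boundary shows only how far we were willing to push a fragile joint. Muscles and body weight need not respect that stopping torque, and repeating the sweep would reproduce the same shortfall. Hips also differ between animals, and four may not span that variation. Nor must walking sit in the middle of the passive range. If it runs near one edge, even a roomy envelope could cut through a normal stride. With only 5° allowed, we risk losing real walks, and the ranking would never show it.

I would book the rig but replace the cutoff with a soft limit, scaled to how much the four specimens disagree. Gaits exceeding the envelope by about that much stay in the ranking, flagged for comparison with living hip kinematics. We reject only those far beyond it or requiring bone interpenetration or disarticulation.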